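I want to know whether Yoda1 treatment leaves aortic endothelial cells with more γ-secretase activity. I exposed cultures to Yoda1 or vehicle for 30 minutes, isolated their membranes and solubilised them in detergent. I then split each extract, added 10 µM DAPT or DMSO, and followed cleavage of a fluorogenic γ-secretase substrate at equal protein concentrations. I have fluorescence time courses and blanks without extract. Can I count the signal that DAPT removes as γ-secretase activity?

Subtract the rate with DAPT from the rate with DMSO for each extract. That difference is the usual estimate of γ-secretase activity, and it is appropriate here.

The subtraction can mislead when living cells meet DAPT during Yoda1 stimulation, because the inhibitor can reduce calcium entry and thereby weaken downstream responses. In that setting you would record calcium with DAPT present and corroborate with the ADAM10 inhibitor GI254023X. Your DAPT went into solubilised membranes after stimulation had ended, so it could not have altered entry into the cells.

To obtain the rates, subtract the matching blanks and fit slopes over the same early, linear interval. Calculate specific activity as (slope with DMSO − slope with DAPT) / protein mass. Treat the DAPT-resistant signal as background, which may include other proteases. Average technical replicates, then compare Yoda1 with vehicle across independent cultures, paired by preparation day. Describe the result as DAPT-sensitive activity in membrane extracts, since this assay does not measure Notch1 cleavage within cells.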